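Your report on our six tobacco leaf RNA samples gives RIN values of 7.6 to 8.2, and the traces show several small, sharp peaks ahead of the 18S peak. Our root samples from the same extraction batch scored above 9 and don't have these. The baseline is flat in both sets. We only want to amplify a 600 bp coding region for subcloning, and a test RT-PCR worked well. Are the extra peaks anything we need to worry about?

No, those peaks are normal for green leaves, and your RNA is fine for this job.

- They are chloroplast ribosomal RNAs, including 16S and natural fragments of 23S. Roots contain much less plastid RNA, so their traces look simpler.
- The RIN algorithm tends to count these peaks as degradation, which lowers leaf scores. Real degradation would give a raised, smeared baseline and shrinking main peaks.

With a flat baseline and a successful RT-PCR, there is no need to extract again. Amplify your 600 bp region from the existing cDNA with a proofreading polymerase for about 25 to 30 cycles, then sequence three or four clones. Tobacco is allotetraploid, so you may recover two closely related versions of the gene.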